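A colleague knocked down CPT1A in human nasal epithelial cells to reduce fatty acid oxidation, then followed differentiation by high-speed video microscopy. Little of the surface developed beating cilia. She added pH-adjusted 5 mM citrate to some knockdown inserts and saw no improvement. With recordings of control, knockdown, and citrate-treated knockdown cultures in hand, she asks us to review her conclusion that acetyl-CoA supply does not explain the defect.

Most people would first measure acetyl-CoA to show that the citrate arrived. Even a clear rise would leave her conclusion unsupported. Citrate or acetate alone at 5 mM can block airway differentiation, hiding a rescue. Feedback on fatty acid oxidation is a possible but unproven cause. Our review recommends the following work.

1. Add the missing group, control cells given citrate. Run all four groups together in at least three independent cultures, matching pH and sodium. Collect marker transcripts, including a day 0 sample, to verify normal induction.

2. Read the citrate-only result first. Call mean log marker expression V for control, I for knockdown, S for citrate alone, and B for both. Recovery is (B − I)/(V − I), but a perfect bypass reaches only about (S − I)/(V − I). If that is near zero, report the rescue as uninformative.

3. If citrate suppresses differentiation, lower the dose until it does not, repeat the rescue, and only then confirm acetyl-CoA replenishment. A suitable dose may not exist.

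4. In cells with intact CPT1A, separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from the onset of differentiation. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Score mature cells around day 10, or later if nasal controls need longer.

5. Confirm depletion, for example by histone acetylation, because ACSS2 can compensate using acetate. Before accepting a null, try knocking down either target or using BMS-303141. Impaired differentiation in healthy cells fits a cytosolic shortage, while normal differentiation despite depletion argues against one. Neither tests the mitochondrial pool.

6. If the defect is not reproduced, examine other outputs of fatty acid oxidation, including protein glycosylation.

Restricting cytosolic supply can reduce ciliation, but findings vary between labs, and evidence for supplement suppression is narrow. She should verify both in her nasal cells.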